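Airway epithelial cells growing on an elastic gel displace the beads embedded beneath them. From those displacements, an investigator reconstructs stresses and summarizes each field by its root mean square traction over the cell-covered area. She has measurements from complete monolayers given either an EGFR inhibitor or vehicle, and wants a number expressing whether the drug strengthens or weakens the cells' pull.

One would naturally calculate E = ln(D/V) from drug and vehicle tractions. But each is measured at some coverage c, so E(c) = ln D(c) − ln V(c). Subtracting gives

E(100%) − E(80%) = ln[D(100%)/D(80%)] − ln[V(100%)/V(80%)].

If V falls threefold while D stays constant, this equals ln 3. If D also lies between the two vehicle values, E changes sign. One matched coverage cannot reveal that. Therefore, measure both groups at both coverages together, estimate this difference with a confidence interval across experiments, and plot D and V to identify which changes. Such a fall is sparsely documented, so measure it in these cells.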